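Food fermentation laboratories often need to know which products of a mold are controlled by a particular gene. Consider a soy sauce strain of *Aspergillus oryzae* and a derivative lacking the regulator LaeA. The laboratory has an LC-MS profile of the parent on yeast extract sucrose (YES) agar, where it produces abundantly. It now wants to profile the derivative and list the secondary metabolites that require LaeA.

First grow both strains on YES and on the leaner Czapek yeast autolysate (CYA) agar. For each compound the parent makes, divide mutant peak area by parent peak area, keeping the media separate. Continue with the medium that reveals losses.

Abundant production is a poor guide because a rich medium can make a regulator unnecessary. In *Aspergillus niger*, asperrubrol, atromentin and JBIR86 require LaeA on CYA but are made without it on YES. Evidence for other species is thin, so the pilot must decide. A peak retained on YES shows independence only on YES.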